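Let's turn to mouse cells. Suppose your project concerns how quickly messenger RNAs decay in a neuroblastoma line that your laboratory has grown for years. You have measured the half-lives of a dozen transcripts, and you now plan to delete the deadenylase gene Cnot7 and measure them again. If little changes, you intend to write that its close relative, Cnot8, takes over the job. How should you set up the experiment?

Measure Cnot7 and Cnot8 in your own stock before you design a guide. Use RT-PCR and immunoblotting, with a line known to express them alongside, so that you can tell absence from assay failure.

Why bother? Because the label "wild type" doesn't tell you what is expressed. Human HAP1 cells can lack FASTKD2 while making its five relatives. Laboratories get different results on that, and it predicts nothing about your mouse line, so you have to look.

If Cnot7 is silent, deleting it removes nothing, and you should change lines. If Cnot8 is silent, your knockout lacks both, and you can hardly credit Cnot8 with taking over. Extra clones and rescue won't warn you, because they share the background. Report the absence, then restore Cnot8 in both parent and knockout. A smaller knockout effect would support compensation.

After editing, blot again, since losing one protein can lower or raise its relative, and check that rescue reverses any shift. If both were present and CNOT8 stays level, read your half-lives as you would for any single knockout.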